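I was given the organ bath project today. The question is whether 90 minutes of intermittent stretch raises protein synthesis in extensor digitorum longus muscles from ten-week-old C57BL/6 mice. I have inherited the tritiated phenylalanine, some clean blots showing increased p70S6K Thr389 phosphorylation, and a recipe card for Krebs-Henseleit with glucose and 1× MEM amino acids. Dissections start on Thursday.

Before Thursday I need high-glucose DMEM (25 mM glucose) for preincubation, stretching and labeling. Following the card is tempting, but that buffer can leave synthesis apparently unchanged even while stretch switches on mTOR. Those clean blots offer me no protection against a false negative.

I won't try adding leucine as a shortcut, since the ingredient that makes DMEM work is unknown. With only one laboratory behind this advice, I'll first check that stretch raises tracer incorporation over resting controls in DMEM, and I'll collect fresh signaling samples under identical conditions.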